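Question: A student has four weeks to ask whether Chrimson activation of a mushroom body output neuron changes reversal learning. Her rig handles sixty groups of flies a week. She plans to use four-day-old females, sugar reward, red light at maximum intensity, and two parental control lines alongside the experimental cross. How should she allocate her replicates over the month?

Model answer: Every replicate in this plan sits at one end of a range of possible treatments. Repetition sharpens the estimate at that point, but when a response can rise and then fall, it reveals nothing about the rest of the curve.

The unexplored range here is brightness. In this circuit, activation can affect learning only in dim light for one cell type and only in bright light for another. The cause is unknown, and there are too few examples to say which to expect. She could spend all 240 groups establishing a convincing null for a neuron that does influence learning.

Because a null at maximum cannot be extended to lower doses, she should divide her effort among doses first. Three genotypes at 1, 5, 20 and 100 percent make twelve conditions. She can interleave five groups per condition each week for three weeks, keeping pulse timing constant, recording irradiance and checking locomotion. She should then compare experimental flies with controls at each dose, correct for multiple comparisons, and test the genotype-by-dose interaction. The fourth week goes to repeating any effective dose in fresh flies, and to extending the series if the effect lies only at one end.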